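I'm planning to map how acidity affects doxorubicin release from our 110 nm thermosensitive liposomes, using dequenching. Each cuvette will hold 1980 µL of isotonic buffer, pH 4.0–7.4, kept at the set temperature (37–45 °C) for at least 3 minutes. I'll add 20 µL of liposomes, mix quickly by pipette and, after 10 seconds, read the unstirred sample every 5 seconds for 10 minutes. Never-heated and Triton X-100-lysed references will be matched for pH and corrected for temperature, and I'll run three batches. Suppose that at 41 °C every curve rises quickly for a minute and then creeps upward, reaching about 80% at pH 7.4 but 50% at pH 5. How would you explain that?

Your signal rises when doxorubicin leaves its concentrated, self-associated state inside the vesicles and becomes diluted. If acidity had no effect on release, could the optics alone give 50% against 80%? The signal from released drug would have to fall by nearly 40% relative to its lysed reference. Doxorubicin is mostly the same cation at both pH values, and your matched references remove ordinary pH and temperature effects on brightness, so that is implausible. Dissolving drug aggregates inside the lumen wouldn't give much signal either, since the drug would remain concentrated enough to quench.

The lack of stirring also looks harmless. Particles of 110 nm don't settle appreciably in ten minutes, and once mixed they are only micrometres apart, a distance that released drug diffuses in well under a second. Adding 1% of room-temperature sample cools the cuvette by roughly 0.2 °C. That can affect rates near the transition, but it applies equally at every pH and wouldn't produce a consistent 30-point gap.

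I would read this as a real reduction in release at acidic external pH. At 41 °C the membrane is partly melted, and defects at solid-fluid boundaries allow a burst of escape. As those defects anneal and the readily available drug is depleted, slower permeation and dissolution of the remaining drug give the creep. Assuming the usual acid-loaded formulation, ions also cross during the burst, so the lumen moves towards the outside pH. At pH 7.4, roughly a tenth of the doxorubicin, with a pKa near 8.2, is then uncharged and can cross the bilayer itself. At pH 5 that fraction is a few hundred times smaller, so escape depends largely on the defects and more drug stays trapped. The curves support that mechanism without proving it, and the 50% is release at ten minutes, not an equilibrium limit.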